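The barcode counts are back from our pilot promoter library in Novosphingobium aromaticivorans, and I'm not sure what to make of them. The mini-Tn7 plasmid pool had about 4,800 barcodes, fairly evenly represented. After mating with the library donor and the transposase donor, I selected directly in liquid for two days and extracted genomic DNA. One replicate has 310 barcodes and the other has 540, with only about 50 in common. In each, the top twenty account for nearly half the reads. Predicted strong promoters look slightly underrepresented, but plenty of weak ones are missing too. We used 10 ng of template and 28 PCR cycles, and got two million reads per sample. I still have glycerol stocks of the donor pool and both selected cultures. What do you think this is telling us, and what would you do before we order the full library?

This looks like a bottleneck at mating, with only a few hundred integrants founding each culture. Random draws of 310 and 540 from 4,800 barcodes would share about 35, close to your 50, so the losses are mostly chance. Early integration and competition in liquid then probably inflated the top twenty. Strong promoters may carry a small cost, but that cannot explain most of the dropout. Two-donor Tn7 matings tend to give low, variable yields in this species, so I'd hold the order until you have added a conjugal helper strain and measured your integrant yield.

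A PCR bottleneck is less likely. Ten nanograms is roughly two million genomes, which is ample unless most came from untagged recipients or donors, and your read depth is plenty. To check, amplify each DNA sample in duplicate using 100 ng and about 20 to 22 cycles. Recovering the same barcodes means the cultures really lack diversity, while many new ones point to the PCR, calling for more template and pooled reactions. Also plate both selected stocks and test about twenty colonies each for the glmS junction. Sequence the donor stock too, unless your 4,800 count came from it, because diversity can be lost on transformation into the donor. If so, remake it at larger scale.

Then repeat the pilot from a large aliquot of a verified donor pool, since regrowing the selected cultures cannot restore missing barcodes. Include a counterselectable fourth strain carrying an RP4 conjugal helper such as pEVS104, which improves recovery even when the donors already encode transfer functions, though why is unclear. Adjust washed, exponential-phase cells to OD600 3 and mix 1 mL recipient, 200 µL transposase donor, 400 µL library donor and 400 µL helper. Mate at 30°C, comparing four hours with overnight, and plate dilutions immediately to estimate yield. Aim for 50 to 100 integrants per barcode, or about 250,000 to 500,000 colonies. Pool parallel matings, select on large plates to limit competition, then scrape and freeze with minimal outgrowth. Include a no-transposase control to reveal background and carried-over plasmid signal.

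At your apparent yield, scaling alone won't close that gap, so first measure how much the helper adds, and compare donor ratios and the lowest clean antibiotic dose. If yield stays low, try single-donor delivery, a smaller library, or a replicating vector if copy number variation is acceptable. I'd order once two replicates each recover about 90% of barcodes at similar abundances.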